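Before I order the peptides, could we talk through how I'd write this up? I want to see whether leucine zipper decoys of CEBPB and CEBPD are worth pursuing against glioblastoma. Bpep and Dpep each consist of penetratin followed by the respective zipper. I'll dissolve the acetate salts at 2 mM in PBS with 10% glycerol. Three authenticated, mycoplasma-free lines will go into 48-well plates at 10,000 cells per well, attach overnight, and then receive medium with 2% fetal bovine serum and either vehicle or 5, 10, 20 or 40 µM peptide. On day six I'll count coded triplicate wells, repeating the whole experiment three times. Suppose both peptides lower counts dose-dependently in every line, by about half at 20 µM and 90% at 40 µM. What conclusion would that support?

A cell in this assay attaches overnight, then meets low serum and a cationic peptide that binds its surface within minutes and enters over the following hours. At 40 µM it also receives 2% stock buffer, giving 0.2% glycerol. That is well tolerated, and with matched vehicle, neither glycerol nor low serum could explain a 90% deficit.

The more serious possibility is that the peptide damages the membrane before reaching any zipper partner. Penetratin alone is weakly lytic and generally tolerated at these concentrations, so the carrier is unlikely to account for so large an effect. Attaching a helical zipper could increase its toxicity, however, and a day-six count cannot distinguish early injury from later apoptosis or arrest. This limits claims about mechanism without undermining the screen.

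The result would support the conclusion that Bpep and Dpep reduce cell numbers dose-dependently in three glioblastoma lines, with half-maximal inhibition near 20 µM after six days in 2% serum, and merit further work. It would not yet establish action through CEBPB or CEBPD, or tumour selectivity. Those claims would need penetratin-linked zippers with the key leucines replaced, conveniently added to this order, along with an early membrane leakage measurement and a comparison with normal astrocytes.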